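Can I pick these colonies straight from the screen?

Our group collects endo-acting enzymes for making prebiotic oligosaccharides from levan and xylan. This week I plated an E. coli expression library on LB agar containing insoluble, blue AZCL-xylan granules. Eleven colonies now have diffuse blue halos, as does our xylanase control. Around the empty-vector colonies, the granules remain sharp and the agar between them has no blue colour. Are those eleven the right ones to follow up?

Yes, pick those eleven. Your substrate is dyed, cross-linked xylan. An endo-xylanase cuts it into soluble fragments that carry the dye outwards, so a spreading blue halo is the standard positive result. Both controls behave as they should.

The plate that needs a broader scoring rule is unstained agar made with high-molecular-weight levan. There, an endo-levanase can make the medium cloudier through partial digestion, and someone looking only for clearing could miss it. You would keep turbid as well as clear zones and examine plugs by thin-layer chromatography. This week's screen reports dye released from xylan, so there is no reason to add that work.

Restreak each hit on the same medium with both controls, and choose an isolated colony that turns its surroundings blue again. Make a frozen stock and sequence the insert. When you need to compare the enzymes, use initial rates in a liquid xylanase assay, since the width of a halo also reflects how much enzyme is made and how much escapes the cells.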